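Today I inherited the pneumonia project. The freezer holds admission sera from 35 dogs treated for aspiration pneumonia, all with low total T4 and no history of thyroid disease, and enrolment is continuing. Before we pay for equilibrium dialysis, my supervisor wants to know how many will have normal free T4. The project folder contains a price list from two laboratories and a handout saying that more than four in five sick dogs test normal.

A quick answer of 28 dogs would use the wrong denominator and sound far too certain. The handout includes dogs with normal total T4, whose free T4 is seldom low, and our freezer contains none of those.

For now I'll quote 41% to 97%, roughly 14 to 34 dogs, assuming they are euthyroid. That range rests on thin evidence, and nobody has isolated why laboratories differ, so I need to check it here.

My first job is to ask both laboratories for their figures in similarly ill euthyroid dogs with low total T4, using their current kit and reference interval. If they only have overall figures, I'll divide the fraction with low free T4 by the fraction with low total T4 and subtract from one. That works if high results are rare and low free T4 only accompanies low total T4.

Measurement conditions can move the answer substantially, so everything goes to one laboratory, thawed once. Nobody gets labelled hypothyroid from these sera. I'll book recovered dogs for retesting two to four weeks after discharge.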